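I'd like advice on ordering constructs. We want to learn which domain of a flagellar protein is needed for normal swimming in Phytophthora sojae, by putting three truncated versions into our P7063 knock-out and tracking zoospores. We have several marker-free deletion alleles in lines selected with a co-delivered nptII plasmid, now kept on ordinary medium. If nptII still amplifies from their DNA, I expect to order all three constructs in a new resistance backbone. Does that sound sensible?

A second marker that works in P7063 is reasonable, but you may not need one. An nptII amplicon often outlasts the resistance, and a P7063 Avr1b-1 knock-out lacking both resistance and transcript can be selected on G418 anew. That isn't assured for a flagellar mutant, so my plan includes a check.

Before ordering, compare your lines with wild type and a resistant line on 50 μg/ml G418. Be strict, because even a sluggish grower will give many false positives in all three transformations. Next, look for nptII message by RT-PCR, controlling with actin and the resistant line. Your recipient must be negative for both growth and message.

Design the truncations with synonymous changes at any retained CRISPR guide sites. Split one protoplast batch four ways: three portions each get a truncation plus fresh nptII, and the fourth gets no plasmid. Plate them all on 50 μg/ml G418.

Should no line give a clean background, turn to the new backbone. Otherwise stay with nptII, and track zoospores from purified, genotyped colonies that express each truncation.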